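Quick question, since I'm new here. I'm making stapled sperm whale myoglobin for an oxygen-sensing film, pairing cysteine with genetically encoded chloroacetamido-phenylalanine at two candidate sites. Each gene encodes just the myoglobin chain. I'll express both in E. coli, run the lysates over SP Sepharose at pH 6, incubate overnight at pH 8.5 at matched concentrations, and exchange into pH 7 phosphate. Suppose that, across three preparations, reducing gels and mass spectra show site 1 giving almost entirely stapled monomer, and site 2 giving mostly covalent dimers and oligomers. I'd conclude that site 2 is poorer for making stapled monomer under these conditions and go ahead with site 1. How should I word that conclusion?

Your gels record chain size and your spectra record mass, while you want to know which design yields an internal thioether. A monomer band alone could be unreacted protein, but stapling eliminates HCl, about 36 Da, which intact mass readily resolves on myoglobin. Hydrolysis of the chloroacetamide or capture by glutathione would give different masses, so together the measurements support your site 1 assignment.

At site 2, the larger species might have been disulfides or clusters formed during electrospray, but neither should survive a reducing, denaturing gel. Sperm whale myoglobin also has no native cysteine, so reaction between the introduced groups on different chains is the natural explanation. With no fusion partner, there is no added dimerising domain holding chains together and making the site look worse than it would in your final protein.

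Concentration matters because it speeds reaction between chains without speeding internal closure, and you have matched it for the overnight step. Some crosslinking could happen earlier, in the cells or on the column, and ion exchange could recover the species unequally. That would matter if you claimed intrinsic stapling rates or blamed the geometry of site 2. You are comparing what one shared procedure delivers, so those steps belong to the conditions, and three preparations make a batch accident unlikely.

Go ahead with site 1; given those results, I would be confident in that choice. Write: "Under the expression, purification and incubation conditions used, site 1 gave almost entirely stapled monomer, whereas site 2 gave mostly covalent dimers and oligomers, as shown by reducing SDS-PAGE and mass spectrometry in three preparations. Site 2 was therefore poorer for producing stapled monomer under these conditions, and site 1 was taken forward."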